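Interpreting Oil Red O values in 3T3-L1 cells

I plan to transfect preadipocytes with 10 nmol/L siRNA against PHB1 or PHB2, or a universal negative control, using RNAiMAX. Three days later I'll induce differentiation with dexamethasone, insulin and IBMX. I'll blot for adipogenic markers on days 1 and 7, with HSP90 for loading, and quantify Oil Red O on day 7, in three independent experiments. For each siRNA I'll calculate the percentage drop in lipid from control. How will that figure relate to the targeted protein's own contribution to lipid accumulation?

Assigning the lipid drop to one protein requires that its siRNA leave the other intact. Direct cross-silencing is unlikely with well-chosen sequences, but PHB1 and PHB2 assemble into a shared complex in the inner mitochondrial membrane and depend on each other for stability. When one is depleted, its unassembled partner is degraded, even though the partner's mRNA remains. This loss is usually substantial, and three days allows it to develop before induction. Neither the negative control nor the marker and HSP90 blots would reveal it.

Prohibitin loss can also limit proliferation, including the clonal expansion that follows induction. Some of the reduction in Oil Red O could therefore reflect fewer cells, which a parallel cell count would help distinguish from less lipid per cell.

Each percentage will most likely measure the effect of depleting both prohibitins, to the extent achieved by that siRNA. Comparable knockdowns should give broadly similar drops, which cannot be added together or assigned to the individual targets. Both proteins should be blotted at induction and on days 1 and 7, and, if both fall, the result should be reported as a requirement for the prohibitin complex in lipid accumulation.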